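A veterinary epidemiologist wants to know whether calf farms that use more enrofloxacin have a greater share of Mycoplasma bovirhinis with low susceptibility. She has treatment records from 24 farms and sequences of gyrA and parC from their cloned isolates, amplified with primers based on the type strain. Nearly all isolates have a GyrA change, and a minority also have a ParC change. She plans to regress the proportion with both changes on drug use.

The detail that matters is that her only parC primers came from the type strain.

**1. Why is her outcome variable not ready?**

Field isolates often have a second, divergent gene, parC′, which those primers miss. In Japan it is usually present, and roughly half of the mutants may be altered only there. Their ordinary parC reads cleanly as wild type. Farms dominated by such strains would look better than they are, which could hide or distort a relationship with drug use.

**2. How should she rebuild it?**

She should locate both homologs in field genomes, then amplify and sequence gyrA, parC and parC′ separately from every isolate. A GyrA Ser83 substitution with a Ser80 substitution in either homolog, in E. coli numbering, predicts low susceptibility. Higher susceptibility requires every homolog present to be wild type. Other combinations need a minimum inhibitory concentration (MIC).

**3. What should she verify before fitting the model?**

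She should measure MICs for some parC′-only mutants and some isolates predicted susceptible. The gene's role has not been tested functionally, and its local frequency may differ.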